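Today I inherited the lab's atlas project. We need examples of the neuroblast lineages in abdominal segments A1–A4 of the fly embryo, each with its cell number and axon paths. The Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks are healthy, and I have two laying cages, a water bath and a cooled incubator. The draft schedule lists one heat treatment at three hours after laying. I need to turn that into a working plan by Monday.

The draft assumes that a color switched on in the neuroectoderm will pass to every neuroblast. But this system appears to recombine once a neuroblast has delaminated, often after it has divided. An early shock alone would leave about a fifth of my atlas thin, particularly NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Adding a later cohort matters more than adding embryos.

1. I will make one-hour collections at 25°C and assign each plate to one of two cohorts.
2. I will shock the early plates at stages 5–8, about 2.5–3.5 hours after laying, and the late plates at stage 11, about 6–7 hours. Each sealed plate gets one bath at 37°C, starting with 28 minutes and adjusted until clones are separable.
3. To curb further recombination, I will hold early plates at 14.5°C for 16–18 hours and late plates for 20 hours.
4. To brighten the signal, I will return them to 25°C for 5.5 hours and 2 hours respectively.
5. I will image live at stages 16–17, placing clones against the default GFP in the cortex and neuropil.
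6. I will identify each from its position and axons, then check it against dye-labeled references. Early lineages must come from early plates, since they already have several progeny by stage 11.
7. I will tally by lineage and cohort, moving the shock toward the delamination time of anything scarce.

The atlas legends must say that counts run low. NB1-1 may never show aCC and pCC, and NB4-2 will seldom show RP2. Any page requiring a whole lineage will need DiI labeling of a single neuroectodermal cell.

The recombination timing is an inference, so my tally is also my check on it. I won't promise a full set, as NB5-5 may not turn up at all.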